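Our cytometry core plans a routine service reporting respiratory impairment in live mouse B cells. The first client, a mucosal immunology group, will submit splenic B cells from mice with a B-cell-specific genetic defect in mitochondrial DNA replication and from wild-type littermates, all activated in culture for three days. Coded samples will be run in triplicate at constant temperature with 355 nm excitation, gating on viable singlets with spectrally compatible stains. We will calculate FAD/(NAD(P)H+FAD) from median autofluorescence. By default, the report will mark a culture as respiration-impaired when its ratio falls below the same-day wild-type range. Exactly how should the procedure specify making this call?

The two channels register reduced NADH and NADPH, and oxidized flavins. An acute respiratory block drives these pools toward reduction, raising the first signal and usually lowering the second, so the ratio falls. The default rule assumes that a chronic genetic defect will do the same.

Fluorescence, however, also depends on pool size and protein binding. Cells that have developed and then been activated with defective mitochondrial DNA replication have had time to change their mitochondrial mass, flavoprotein content and nucleotide pools, and to regenerate NAD+ through lactate production. More flavoprotein or less total NAD(P)H could leave a severely impaired culture with a normal or even elevated ratio, though results on this differ between laboratories. Conversely, strong glycolysis or abundant NADPH could lower the ratio in cells that respire well. Both matter here because genotype may change how fully the cells become blasts.

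Viability and singlet gating deal with dead cells and aggregates, while compatible stains, constant temperature and same-day littermates cover spillover and drift. Coding and triplicates make a difference credible, but cannot identify its cause. Flagging deviations in either direction would still miss impaired cells with normal ratios.

A more specific signal is the change when respiration is manipulated within each culture. In respiring cells, an uncoupler oxidizes mitochondrial NADH and rotenone makes it accumulate. With little electron transport, the span between these states should shrink, wherever the resting ratio lies. A small mitochondrial NADH pool could also narrow that span, so it needs an initial check against respiration itself.

The default rule therefore risks misclassifying the very cultures the client is submitting and should be replaced. The procedure should measure paired aliquots with titrated FCCP or rotenone, and call impairment when the NAD(P)H span, normalized to untreated signal and compared with same-day wild type, falls below a cutoff validated against oxygen consumption in these mutant and control cells. Until that validation succeeds, the resting ratio should be reported only as lower, similar or higher, with no respiratory diagnosis.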